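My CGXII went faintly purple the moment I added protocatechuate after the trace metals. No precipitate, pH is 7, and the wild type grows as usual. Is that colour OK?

Yes, that colour is normal, and the medium is fine to use. Protocatechuate binds ferric iron to form a complex that looks purple or violet around neutral pH. The iron goes in as ferrous sulfate, but some oxidises readily in air, so the colour appears as soon as the two meet. This binding is why protocatechuate is in the recipe, as it keeps iron available and helps C. glutamicum start growing promptly in minimal medium.

With no precipitate, the right pH and normal wild-type growth, you have nothing to fix. Carry on with the usual 30 mg/L, added from a filter-sterilised stock after the medium has cooled. The shade can vary between batches with pH, aeration and the age of the iron stock, and it may change during cultivation because the cells can consume protocatechuate.

The complex absorbs a little at 600 nm, so blank with the same complete medium when reading undiluted samples at low OD. Once you are diluting dense cultures, its contribution is negligible.

For consistent batches, keep the protocatechuate stock in dark aliquots at −20 °C and add it shortly before inoculation. Replace that stock if it turns distinctly brown on its own, which indicates oxidation.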